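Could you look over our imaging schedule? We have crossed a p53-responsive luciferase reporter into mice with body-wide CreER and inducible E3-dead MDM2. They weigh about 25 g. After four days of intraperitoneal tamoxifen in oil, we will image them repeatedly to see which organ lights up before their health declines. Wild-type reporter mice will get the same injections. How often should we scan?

Change the injection route before booking scans. Your mutants' primed p53 can turn abdominal dosing into serious bowel injury, so you could image a decline that your procedure triggered while every control looks fine.

Amend your protocol to give tamoxifen under the back skin, starting with 3 mg and following with three daily 2 mg doses. Expect similar switching with much better tolerance. Scan at baseline and on days 5 and 10, then weekly. This advice rests on few mice, so first check daily weights, gut sections and recombination in a pilot.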